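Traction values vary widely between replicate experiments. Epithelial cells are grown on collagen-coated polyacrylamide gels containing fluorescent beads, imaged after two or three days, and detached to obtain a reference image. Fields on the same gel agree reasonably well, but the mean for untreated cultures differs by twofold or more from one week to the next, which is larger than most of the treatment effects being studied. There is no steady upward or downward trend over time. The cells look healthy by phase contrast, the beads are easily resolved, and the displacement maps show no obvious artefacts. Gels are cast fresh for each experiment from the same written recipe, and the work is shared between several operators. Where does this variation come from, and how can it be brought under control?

The likeliest source is the state of the monolayer on the day of imaging, followed by gel stiffness and collagen coupling. Agreement within a gel, with no drift over time, points to something that is reset with each preparation.

Epithelial traction can fall twofold or more as the last gaps close, cells crowd and junctions mature, so two days and three days are different conditions, even when both look healthy. Differences in counting between operators add to this. Fix the seeding density, the interval to imaging (within about two hours), the feeding schedule and the confluence of the source flask. Use one serum lot and a narrow passage range. Record coverage and count nuclei in every measured field, and never pool nearly confluent fields with closed ones.

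Gels made from one recipe also vary, because ageing persulfate and oxygen exposure alter polymerisation, and any error in the assumed modulus passes directly into traction. Use fresh persulfate, standardise degassing and swelling times, and measure a sister gel from each batch by indentation. Collagen coupling is similarly sensitive, particularly with sulfo-SANPAH, which hydrolyses quickly. Use single-use aliquots, a fixed UV dose and one collagen lot, and check the coating by fluorescence.

To separate these causes, first reanalyse the existing data with identical PIV and regularisation settings, then plot control means against coverage, cell density, culture time and operator. If nothing stands out, have two operators each cast and coat gels, then each seed both sets, with three gels per combination. Variation that follows the gel maker implicates the substrate, while variation that follows the seeder implicates cell handling. During that run, confirm that the stage is at 37°C and take a second reference ten minutes after the first, since incomplete detachment lowers traction without obvious artefacts.

Some weekly variation will remain. Run controls and treatments together on each gel batch, and analyse log traction with experiment as a block, counting independent experiments as the replicates. If controls track coverage, test key treatments both at about 80% and fully closed, since an effect can reverse when controls fall and treated cells do not. For fast-acting treatments, imaging the same field before and after dosing removes most of the baseline variation.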